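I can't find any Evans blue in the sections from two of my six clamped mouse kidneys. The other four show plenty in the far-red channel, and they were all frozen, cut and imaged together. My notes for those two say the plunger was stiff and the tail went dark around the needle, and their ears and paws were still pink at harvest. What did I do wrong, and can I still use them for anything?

Those two injections almost certainly missed the vein, so the dye stayed in the tail. A stiff plunger and local darkening mean it was entering tissue, and a successful dose turns the ears and paws blue within a minute or two. Your other four show that the processing and imaging worked. It's a very common miss.

Exclude both from the Evans blue analysis as failed injections, rather than scoring them as zero leak, and report why. The kidneys were still clamped, so spare sections are usable for H&E or PAS and for KIM-1, CD31 or neutrophil staining. Note the tail injury if you measure systemic inflammation. You may even recover a rough leak readout by staining for endogenous albumin or fibrinogen in all six, alongside shams.

For next time:

1. Warm the tail in water at about 40 °C for 30 to 60 seconds to dilate the veins.
2. Use a fresh 29 or 30 gauge needle, bevel up and almost parallel to a lateral vein. Start in the distal half so you have room to try higher.
3. Inject the first 10 to 20 µL gently. It should flow without resistance. If you feel pressure or see a bleb, stop and move toward the base or to the other vein.
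4. Give the rest slowly, keeping the total around 100 µL.
5. Check the ears and paws at two minutes, and make blue skin an inclusion criterion. Avoid a full repeat after a partial dose, since the total is then unknown.
6. Save plasma before perfusion so you can spot partial doses and normalize to circulating dye.

Because the dye hides blood flashback, a saline-primed catheter helps you confirm placement before committing the dose. If tails remain unreliable, retro-orbital injection under isoflurane is a good fallback, provided your protocol covers it.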